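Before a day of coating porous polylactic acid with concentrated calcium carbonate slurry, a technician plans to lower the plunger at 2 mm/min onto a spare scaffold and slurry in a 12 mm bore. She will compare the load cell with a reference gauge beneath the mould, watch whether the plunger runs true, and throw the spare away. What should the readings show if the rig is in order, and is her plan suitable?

The load cell, mould and reference gauge form one stack. Assume that acceleration is negligible and that nothing outside the stack carries load. With both instruments zeroed after assembly, force balance gives F(cell) = F(reference).

The cell's relative error is therefore [F(cell) − F(reference)]/F(reference), which should lie within the laboratory's tolerance. Dividing force by the bore area, π × 6² ≈ 113 mm², gives nominal pressure.

Before the plunger meets the slurry, it should encounter little resistance. An early rise in force, or visible scraping, is thus a reason to realign it. Slow travel makes either easier to spot.

Speed would matter if she wanted a coated part. Pressing at 1–5 mm/min leaves little ceramic even when the force is correct, so scaffolds intended for use are pressed at 100–200 mm/min to a load below yield. But ceramic uptake appears in neither of these checks, and this spare goes in the bin. She should carry out the check at 2 mm/min as planned.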